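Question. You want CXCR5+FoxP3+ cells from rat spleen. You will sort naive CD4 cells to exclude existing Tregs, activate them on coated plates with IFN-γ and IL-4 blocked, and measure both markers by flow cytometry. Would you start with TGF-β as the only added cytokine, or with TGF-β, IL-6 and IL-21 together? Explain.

Model answer. Outgrowth of existing Tregs is the obvious concern, but the sort deals with that.

The real issue is that one cell must carry two traits, and the second recipe supplies a separate signal for each. Signals act on the whole cell, so one chosen to raise a trait can dismantle its partner. In mouse cultures, IL-6 and IL-21, intended for CXCR5, erase newly induced FoxP3. Rat cells may respond likewise, leaving few of the cells wanted.

I would start with TGF-β, because in mice it induces both markers, giving about 40% or more double-positives in one 3.5-day culture. Add it at activation, titrating from 5 ng/mL, with 10 µg/mL each of anti-IFN-γ and anti-IL-4. Neither add nor neutralise IL-2, since the cells' own supply supports FoxP3 while permitting CXCR5. As this is unproven for rats, include pilot wells with IL-6 plus IL-21 and stain intracellular FoxP3 on day 3.5. If the mouse behaviour carries over, those wells should contain far fewer double-positives.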